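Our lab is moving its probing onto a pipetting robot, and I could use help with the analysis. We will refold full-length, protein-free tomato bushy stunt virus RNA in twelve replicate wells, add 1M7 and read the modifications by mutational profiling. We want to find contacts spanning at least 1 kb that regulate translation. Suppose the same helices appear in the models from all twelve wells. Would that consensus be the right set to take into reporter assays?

The consensus is too narrow. In this refolded RNA, SHAPE-directed models miss some functional long-range pairings, even when suboptimal structures are included. Some of those pairings are largely unformed in the sample, so more wells only measure their absence more precisely.

Average the replicate profiles and fold with unlimited pairing distance, a slope of 2.6 and an intercept of −0.8 kcal/mol. Then repeat the calculation without reactivities, changing nothing else, and merge the distant helices from the two optimal structures. The restrained fold contributes functional helices that thermodynamics misses. The unrestrained one offers partial recovery, though support for it comes from one known pairing and its false-lead rate is unknown.

Leave a helix on the list even if one strand is reactive in every well or has a different partner in the other model, because functional pairings can look like that.

Fill your reporter plate from the merged list, giving each helix two single-strand disruptions and their compensatory combination. Repeat marginal cases with competitor RNA, and call a contact functional when restoring pairing restores activity.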